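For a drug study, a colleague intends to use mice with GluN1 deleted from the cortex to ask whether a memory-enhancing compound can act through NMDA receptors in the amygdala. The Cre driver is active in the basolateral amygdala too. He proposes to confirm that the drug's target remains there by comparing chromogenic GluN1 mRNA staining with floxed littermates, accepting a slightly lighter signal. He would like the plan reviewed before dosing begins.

The weak point is accepting slightly lighter staining as proof that the target remains. Adult Cre-positive CA1 can stain nearly normally while about half its pyramidal neurons show no detectable spontaneous NMDA currents. That is known for one line and probe, and it neither predicts the amygdala's fraction nor clears it. A failed drug response could therefore be misread.

He should add blind recordings from several mutants and floxed littermates at the age of staining and dosing. This is the advisable test, though no one has matched its scores to an independent readout of deletion in single cells. In magnesium-free solution, he should find cells with clear spontaneous events and apply 20 µM NBQX. Remaining slow events that disappear in 50 µM D-AP5 make a cell positive, and complete silence in NBQX makes it negative.

Evoked currents are needed before he claims receptor loss, and should replace spontaneous scoring if many controls are negative. If nearly all mutant cells are positive, he should state an upper limit on the negative fraction and proceed. If many are negative while controls are positive, he should choose another driver.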